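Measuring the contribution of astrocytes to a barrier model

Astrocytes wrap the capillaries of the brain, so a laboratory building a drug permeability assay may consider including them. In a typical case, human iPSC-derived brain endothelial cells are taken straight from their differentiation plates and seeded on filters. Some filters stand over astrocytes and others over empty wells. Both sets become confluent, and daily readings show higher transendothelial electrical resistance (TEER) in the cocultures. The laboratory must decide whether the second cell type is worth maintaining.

The decision depends on how well the endothelium can perform alone. Replating stresses even cells that have never been frozen, and without a ROCK inhibitor to help them attach and spread, their TEER can fall by half. Pericytes can restore that loss, thereby appearing to induce a barrier. Any other supporting cell should be checked for the same behavior.

1. Detach the endothelial cells with Accutase for 15–20 minutes.
2. Pool them in endothelial medium containing **10 µM Y-27632, for fresh and thawed cells alike**. This step matters most. For the diagnostic comparison, reserve part of the pool before adding the drug.
3. Seed collagen IV/fibronectin-coated filters at equal density.
4. After 24 hours, replace the medium in both compartments with inhibitor-free endothelial medium.
5. Only now place half the inserts from each plating condition over astrocytes. Use endothelial medium throughout, and keep supporting cells off the seeding surface, where they may interrupt the sheet.
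6. Read duplicate filters daily for a week, in at least three independent differentiations. Calculate TEER = (resistance − blank resistance) × filter area.
7. Report absolute peaks, along with time courses divided by each differentiation's inhibitor-treated monoculture peak.

If astrocytes merely bring untreated cells up to the treated monoculture, they are repairing plating stress, and a day of inhibitor provides the same tightness. If they raise TEER above a high, stable treated monoculture, further enhancement is supported.

Ordinary quality checks cannot replace this comparison. A weakened sheet can be confluent, stain normally for junction proteins and exceed 1,500 Ω·cm².

The evidence for rescue is narrow and concerns pericytes, so the four groups must settle the matter for astrocytes and for each endothelial line. The reasoning covers paracellular tightness and should not be extended to transcytosis or to primary or immortalized endothelium.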